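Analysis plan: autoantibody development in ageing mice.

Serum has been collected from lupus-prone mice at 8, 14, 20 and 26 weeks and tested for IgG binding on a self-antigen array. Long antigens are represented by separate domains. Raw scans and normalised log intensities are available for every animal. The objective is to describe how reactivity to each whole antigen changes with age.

Domain behaviour will be examined before a score is chosen. Selecting the brightest domain could miss a spreading response if that domain peaks early and remains highest. Stable domain rankings will therefore not count as validation.

For each antigen, pairwise Pearson correlations between domains will be calculated across ages within mice, then averaged over pairs and mice. Strongly bound antigens that correlate no better than near-background antigens will be flagged. Domain trajectories will be plotted and raw scans inspected for saturation. These checks are necessary because the rationale rests on limited observations of antibacterial responses.

Where a flat, dominant domain obscures changes in others, the score will be the sum of all domain log signals divided by the number of domains. The dominant domain will be included, and the same domains used throughout. Single-spot antigens will retain their values, and lone unsaturated responders may retain the maximum.

Mean, maximum and domain-level trends will be compared. Where averaging leaves little visible change, the dominant and remaining domains will also be reported separately.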